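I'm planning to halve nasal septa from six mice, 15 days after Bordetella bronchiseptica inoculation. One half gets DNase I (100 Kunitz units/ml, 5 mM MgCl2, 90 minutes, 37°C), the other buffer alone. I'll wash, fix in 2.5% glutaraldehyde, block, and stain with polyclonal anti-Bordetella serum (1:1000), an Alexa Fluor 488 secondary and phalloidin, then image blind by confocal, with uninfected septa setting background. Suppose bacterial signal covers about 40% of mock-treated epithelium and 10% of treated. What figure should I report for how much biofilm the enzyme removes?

We start with a fall from 40% to 10%, and ask whether anything besides bacterial loss could produce it. Cutting, magnesium, 90 minutes of warmth and washing can all affect the tissue or its attached bacteria, but both halves get them, so the mock half accounts for those effects.

Could DNase leave the bacteria in place but hide them from the antiserum? We are using a polyclonal serum that recognises many surface proteins and polysaccharides, which a nuclease does not digest. To explain the result, three quarters of the positive area would have to drop below threshold. Even trace protease contamination is unlikely to do that, and clearing DNA should, if anything, improve antibody access.

Next we notice that DNase I also binds actin monomers and can promote filament disassembly, while phalloidin is how we see the epithelium. However, the enzyme is largely excluded from intact cells and is washed away before fixation, so any effect should concentrate at cut edges and damaged cells. Dimmer phalloidin would not itself erase the bacterial signal. We can simply score intact epithelium away from the edges.

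Then we have glutaraldehyde, which causes autofluorescence in the Alexa 488 channel. Both halves share it, and identically processed uninfected septa set the threshold. Any remaining common background would tend to understate the reduction. If five percentage points were background, for example, we would get 86% instead of 75%, but a proper threshold should leave much less.

So we report about a 75% reduction in bacterial surface coverage relative to mock treatment, from (40 − 10)/40, or 30 percentage points in absolute terms. We calculate it for each mouse's pair and give the interval across the six mice. We label it as coverage, since area does not measure biofilm volume or viable counts, and it supports a structural role for extracellular DNA in this biofilm.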